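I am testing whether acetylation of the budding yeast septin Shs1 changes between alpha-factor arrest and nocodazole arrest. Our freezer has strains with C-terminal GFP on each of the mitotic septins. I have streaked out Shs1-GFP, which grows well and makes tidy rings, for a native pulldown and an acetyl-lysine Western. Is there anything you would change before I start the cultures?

Streak out Cdc11-GFP instead, and let it bring down untagged Shs1. C-terminal GFP greatly reduces detectable Shs1 acetylation, even when growth and assembly look normal, so your strain could hide the change you want to measure.

Wash in 300 mM sodium acetate with 0.5% NP-40, and separate Shs1 from Cdc3 on 7.5% gels. Silver-stain part of each eluate and blot the rest. For each arrest, divide the acetyl signal at the native Shs1 band by the Shs1 recovered. Confirm that the band disappears when SHS1 is deleted.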